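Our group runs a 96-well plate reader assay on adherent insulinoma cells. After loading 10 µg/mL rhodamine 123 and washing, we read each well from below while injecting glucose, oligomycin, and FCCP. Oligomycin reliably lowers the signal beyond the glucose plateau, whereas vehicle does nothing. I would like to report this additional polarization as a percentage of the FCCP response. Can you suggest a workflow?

Your plate data cannot establish that this step is polarization. A well reading pools mitochondrial and cytosolic light, and interpreting it requires the much larger, quenched mitochondrial share to stay constant. Oligomycin can dim that share without increasing potential. Vehicle controls will not reveal this, and scaling to FCCP will not remove it. Leave the step uninterpreted until you have done the following.

1. Seed the same cells on glass and repeat your loading and injections, finishing with 1 µM FCCP. Use a microscope that separates nuclei from mitochondria, such as one with a 60×, NA 1.4 lens.
2. Remove diffuse light with a spatial high-pass filter, and take each pixel's maximum over time. Mark nuclear areas that remain empty of mitochondria.
3. Return to the unfiltered frames and express background-subtracted nuclear brightness relative to baseline. It reports cytosolic dye and should climb after FCCP.
4. Compare it with filtered mitochondrial and whole-cell brightness.

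A nuclear drop after oligomycin supports real hyperpolarization. If nuclei stay level while the other signals drop, do not report the plate response as a potential change.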